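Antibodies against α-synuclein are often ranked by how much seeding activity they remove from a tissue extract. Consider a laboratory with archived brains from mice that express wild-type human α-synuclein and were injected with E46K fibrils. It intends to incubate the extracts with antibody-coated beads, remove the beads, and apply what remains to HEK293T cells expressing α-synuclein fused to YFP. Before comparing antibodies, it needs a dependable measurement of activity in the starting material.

Most people would begin with an E46K reporter, because it matches the injected fibrils. Yet that reporter can remain blank when seeds are present, leaving no signal for an antibody to reduce. The proposed reason is that cells dividing daily dilute aggregates that grow slowly. A useful reporter must both accept the seed's fold and aggregate quickly.

1. Start with full-length α-synuclein–YFP carrying E46K together with the accelerating mutation A53T. This choice matters most, and it applies to E46K fibrils passaged in either E46K mice or mice expressing the wild-type human protein.

2. Reconsider the reporter whenever the source changes. Use wild-type or A53T reporters for multiple system atrophy seeds, which E46K blocks, and for wild-type fibrils passaged in E46K mice. For unfamiliar seeds, pilot several, including the matching variant with and without A53T.

3. Validate on brain shown by another method to contain aggregates. Recombinant fibrils are insufficient, because the range of reporters they seed can narrow after passage through an animal.

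4. Image after about four days and divide total aggregate fluorescence by the number of cells. Give each reporter its own baseline from control-inoculated brain, and retain the one that distinguishes known positives most clearly.

5. Investigate negative starting material by staining for phosphorylated α-synuclein and blotting for insoluble total α-synuclein. Aggregates without a cell response point to an unsuitable reporter. Seeding can also occur without symptoms or phosphorylated inclusions.

6. Exclude residual inoculum as the source of a positive signal. Multiply the injected mass by the fraction of brain in one well, then divide by well volume. The result should be well under the detection limit from a fibril dilution series.

The evidence behind the double mutant is narrow, and the kinetic explanation remains a hypothesis. Adding A53T may not help with other mutations or with E46K patient tissue, so complete the validation before ranking antibodies.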